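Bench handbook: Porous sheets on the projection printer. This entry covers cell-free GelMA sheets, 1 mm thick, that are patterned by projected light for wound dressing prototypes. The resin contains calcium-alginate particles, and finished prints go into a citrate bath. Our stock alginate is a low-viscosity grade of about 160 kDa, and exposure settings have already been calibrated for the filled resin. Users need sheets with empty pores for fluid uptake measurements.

1. Stir covered 20 mg/mL alginate at 80 °C for three days, targeting 16 kDa. Citrate only releases calcium, and long chains can stay trapped in cured GelMA.
2. Dialyze at 3.5 kDa to retain the shortened chains, then freeze-dry and make particles.
3. Bathe prints in 55 mM citrate in PBS for 48 hours at 37 °C, because even short chains need time to escape.
4. Image the interiors of fluorescein-labeled test prints before and after bathing, against untreated-alginate controls, because success varies by lab and printed networks may differ.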